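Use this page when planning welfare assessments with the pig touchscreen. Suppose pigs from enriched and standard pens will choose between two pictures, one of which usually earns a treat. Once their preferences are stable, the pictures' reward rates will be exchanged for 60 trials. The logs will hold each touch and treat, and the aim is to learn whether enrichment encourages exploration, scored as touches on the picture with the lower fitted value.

1. Compare pen types on the plateau before the exchange and late after it. Once fitted values cross, every touch on the earlier favourite counts as exploration, even if it is habitual.
2. Do not treat late trials as safe. In a basal ganglia model, a shift towards habit raises the score dozens of trials later, which warrants checking in pigs.
3. Analyse simulated animals differing only in habit, randomness or relearning speed, because each can raise the score.
4. Unless your analysis separates them, record a "lower-value choice rate" and state those alternatives to exploration.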